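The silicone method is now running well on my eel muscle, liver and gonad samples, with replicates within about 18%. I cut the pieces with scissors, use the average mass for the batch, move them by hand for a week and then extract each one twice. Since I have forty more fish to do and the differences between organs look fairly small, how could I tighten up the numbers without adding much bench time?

Weigh every piece and use its own mass. Scissor-cut pieces can easily differ by 10% or more, and that goes straight into your result. Weigh twenty spares first: if their relative standard deviation approaches your 18%, you've found most of the scatter.

- Weigh after extraction, once the solvent has evaporated and the mass is constant. The piece stays with its labelled vial, and absorbed fat is gone. Use a balance reading to 0.01 mg for pieces under about 20 mg, and discharge static. If you kept the old pieces, you can correct those results too.
- Add labelled standards with the first solvent, if you don't already, and pool both extracts for one injection.
- Wipe every piece the same way, with a quick water rinse and lint-free tissue, because a film of eel fat adds analyte.
- Absorbed fat adds analyte too, and can differ between organs without following their fat content, mimicking a small contrast. Check in a few eels by microbalance weighing before exposure and after wiping and drying. If gains differ, do this throughout and divide each result by 1 + Kf, where f is that piece's fractional gain and K the lipid/silicone partition coefficient (roughly 23 if unknown).
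- Process all three organs from a fish in one batch and compare them as within-fish log ratios, which removes much of the variation between fish and batches.

If the masses turn out to be uniform, look at tissue heterogeneity and equilibration instead. Homogenise well or sample a fixed position, since muscle fat varies along an eel, and compare seven with fourteen days in your leanest tissue. With forty paired fish, even 18% scatter should let you detect average differences of around 12 to 15%, provided the organ ratios are fairly consistent.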